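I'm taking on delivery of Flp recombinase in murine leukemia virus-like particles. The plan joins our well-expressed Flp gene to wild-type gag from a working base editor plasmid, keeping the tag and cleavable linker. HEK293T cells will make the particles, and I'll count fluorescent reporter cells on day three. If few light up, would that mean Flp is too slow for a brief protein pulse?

That would be judging an enzyme's speed without knowing its quantity, after attaching it to something else. Linked proteins come off one message, so an unfavourable stretch anywhere can lower the output of both. Gag might leave me with too little Flp, which my reporter couldn't distinguish from slow Flp.

Native Gag coding sequence limits the base editor AncBE4max in this way, though it expresses well unfused, and humanized Gag roughly doubles the amount packaged. I can only suspect the same for a recombinase.

Before faulting the enzyme, I'll give the fusion's Gag human codons, change nothing else, and produce both versions together. I'll measure tag against p30 capsid by ELISA and titrate each on the reporter. If Gag's native coding sequence is the obstacle, loading and fluorescent cell counts should rise together.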